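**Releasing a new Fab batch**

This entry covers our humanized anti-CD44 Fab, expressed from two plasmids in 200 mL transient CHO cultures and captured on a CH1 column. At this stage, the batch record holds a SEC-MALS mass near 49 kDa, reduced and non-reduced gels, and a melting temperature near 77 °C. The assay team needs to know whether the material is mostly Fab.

Most people would release the batch because these results agree. However, some heavy chains escape BiP retention and are secreted as disulfide-linked Fd (VH-CH1) homodimers, which pass all these checks.

1. Calculate Fd–light, Fd–Fd and light–light masses, including modifications and subtracting 2 Da per disulfide, because accurate mass distinguishes them.
2. Look for each by non-reduced intact LC-MS, because reduction erases pairing.
3. If Fd–Fd appears, increase the light-chain plasmid and retest mass and binding, because co-transfection does not guarantee correct assembly.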